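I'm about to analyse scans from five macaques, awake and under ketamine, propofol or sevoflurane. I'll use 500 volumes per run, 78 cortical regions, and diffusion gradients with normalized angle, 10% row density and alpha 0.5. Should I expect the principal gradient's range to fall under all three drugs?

You'll be judging several effects through a procedure that drops most of its input and narrows the differences in the remainder. When a measure is blunted, real effects tend to straddle the significance line, and can look like different kinds of response.

Eight connections per region, passed through a compressive kernel, probably blunt your measure in this way. You may see contraction under only some drugs, and be tempted to say that the others spare the gradient.

On the limited evidence available, cosine similarity or 50–90% density can expose contractions that your settings miss, whereas adjusting alpha achieves little. Before looking, designate cosine at 10% as primary, and schedule normalized angle at 10%, 50% and 90%. If any affinity graph is disconnected, increase density for every scan. Give each drug's standardized effect under each setting, and don't call a drug ineffective on a default null.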